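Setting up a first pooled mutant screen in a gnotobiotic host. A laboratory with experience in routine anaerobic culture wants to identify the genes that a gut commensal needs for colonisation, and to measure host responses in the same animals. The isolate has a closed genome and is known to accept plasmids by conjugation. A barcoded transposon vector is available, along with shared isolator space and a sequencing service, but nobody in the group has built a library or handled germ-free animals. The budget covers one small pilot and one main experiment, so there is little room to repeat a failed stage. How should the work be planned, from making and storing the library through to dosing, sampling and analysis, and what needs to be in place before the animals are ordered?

Build and validate the library before ordering animals, and use the pilot to measure bottlenecks.

1. Optimise conjugation, then pool roughly 50,000 colonies from independent matings, minimising outgrowth.
2. Freeze single-use glycerol aliquots at −80°C. Thaw one to map barcodes and check coverage and viability. The E. coli donor can survive selection without diaminopimelic acid (DAP), so plate the inoculum aerobically with and without DAP. If present, add another counterselection and recheck.
3. Secure approvals, isolator training and sterility checks, and rehearse everything from transfer to sequencing.
4. Gavage four pilot mice with about 10⁸ CFU, saving inoculum. Sample faeces on days 1, 3, 7 and 14. If barcodes vanish randomly, use smaller pools.
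5. Size the main experiment from the pilot, typically 8 to 10 mice per group across several cages, including germ-free controls for host responses. Collect caecal contents, serum and tissues.
6. Score genes against the inoculum, accounting for cage effects. Check both cohorts by faecal E. coli qPCR before attributing host responses to your commensal.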